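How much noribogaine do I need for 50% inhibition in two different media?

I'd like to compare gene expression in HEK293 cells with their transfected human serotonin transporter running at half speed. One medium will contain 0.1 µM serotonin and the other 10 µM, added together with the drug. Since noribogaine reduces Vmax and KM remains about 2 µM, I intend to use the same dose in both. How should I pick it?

You should expect to need two doses. Despite that stable-looking KM, it takes only about a third as much noribogaine to halve uptake at 10 µM serotonin, once cells have spent ten minutes with both, as it does at 0.1 µM.

Run a noribogaine dilution series against uptake in each medium. Give half the wells ten minutes of drug plus serotonin beforehand, and the rest ten minutes of drug only. This shows whether high serotonin during uptake is enough or earlier exposure is required. Since your cultures will sit in both compounds, dose each medium from its own serotonin-preincubated curve.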